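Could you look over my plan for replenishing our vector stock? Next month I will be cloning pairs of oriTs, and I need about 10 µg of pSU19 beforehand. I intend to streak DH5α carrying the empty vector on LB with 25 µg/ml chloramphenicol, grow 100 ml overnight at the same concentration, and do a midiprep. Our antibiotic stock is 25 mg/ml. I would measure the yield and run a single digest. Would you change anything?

Your plan is fine at 25 µg/ml. The reason to lower the dose with this vector arises when it carries paired oriTs or certain trwB mutants, because those constructs can collect host IS10 upstream of cat. You are growing pSU19 with nothing in it, and the empty vector appears to hold its size in routine use.

1. Streak the frozen stock on LB agar with 25 µg/ml chloramphenicol, and incubate it overnight at 37 °C.
2. Pick a well-separated colony into 5 ml of LB containing 5 µl of your antibiotic stock. Shake it for about eight hours.
3. Add 100 µl of antibiotic stock to 100 ml of LB in a 500 ml flask. Inoculate with 200 µl of starter and shake for about sixteen hours at 37 °C.
4. Harvest the cells and follow your kit's directions for lower-copy plasmids. The p15A origin gives less DNA than a pUC origin would. Mix gently during lysis so that sheared chromosome doesn't contaminate the prep.
5. Measure the concentration and multiply by the volume recovered. In 100 µl, you need 100 ng/µl to reach 10 µg. If you fall short, grow a second flask.
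6. Linearize about 200 ng with an enzyme that cuts once in the polylinker, and run it with a ladder and an uncut sample. Expect one band at 2.3 kb in the cut lane. Judge size from that lane, because supercoiled DNA migrates differently from a linear ladder.
7. Divide the DNA into aliquots and store them at −20 °C.

When you ligate in the oriT pairs next month, put those transformations straight onto 10 µg/ml and check their backbones by digest. For this vector prep, go ahead at 25 µg/ml as planned.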